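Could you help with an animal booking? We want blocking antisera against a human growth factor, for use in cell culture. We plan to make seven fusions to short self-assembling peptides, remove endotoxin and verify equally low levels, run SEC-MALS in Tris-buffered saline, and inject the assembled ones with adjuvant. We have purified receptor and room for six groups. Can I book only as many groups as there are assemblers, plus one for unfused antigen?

Uneven endotoxin is the usual worry in such comparisons, but you will already be verifying that. My concern is that your booking lets a fixed requirement decide what is ever examined. If some real positives lack the required trait, they vanish together, and the remaining data cannot show the loss. In proteomics, a search allowing only two uncut sites per peptide misses much of a hurried digest, because the longer fragments are never scored.

Your requirement is visible assembly, and your unscored candidates are the apparent monomers. You could lose your best antiserum while coming away convinced that only particles work.

A peptide fusion can look monomeric by both SEC-MALS and dynamic light scattering yet be much more immunogenic than the antigen alone. The evidence is narrow and the explanation unproven, but it is enough to rule out a minimum size. Book all six groups. Drop constructs for poor purity, precipitation, low yield or lost receptor binding, then choose five varied peptides, including apparent monomers. Slightly slower dissociation from immobilized receptor, or longer lymph node retention over at least 72 hours, may favor a candidate, though neither should be required. Give the sixth group unfused antigen with identical domain boundaries, dose and adjuvant, and choose by the sera's blocking activity.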